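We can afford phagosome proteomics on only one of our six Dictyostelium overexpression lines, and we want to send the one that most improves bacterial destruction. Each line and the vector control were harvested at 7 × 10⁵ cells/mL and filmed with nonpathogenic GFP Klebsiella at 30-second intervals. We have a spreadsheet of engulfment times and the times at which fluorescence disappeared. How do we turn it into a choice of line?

The choice depends on a ranking, which depends on how many frames separate the lines. If the control takes T minutes and a construct removes a fraction f of that time, the gap is 2fT frames.

At your harvest density, T is probably near four minutes. A hypothetical 25% gain is then two frames, and gaps between candidates are smaller still. Scoring noise could pick your winner. If T were 17 minutes, the same proportional gain would span more than eight frames.

It follows that you should check your control's median and, if it is only a few minutes, lengthen it before ranking. Harvest controls at 0.7, 2, 3.5 and 5 × 10⁶/mL, and adopt the lowest density giving 15–20 minutes with normal motility and feeding. This also tests whether density slows your strain, which is not guaranteed.

Refilm every line at that density alongside a control, matching closely so that you do not simply select the sparsest culture. Rank by 100 × control area / test area under the 0–75 minute Kaplan–Meier curves, across independent experiments. Grow the winner at the same density for proteomics, since its advantage may not hold in sparse cultures.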